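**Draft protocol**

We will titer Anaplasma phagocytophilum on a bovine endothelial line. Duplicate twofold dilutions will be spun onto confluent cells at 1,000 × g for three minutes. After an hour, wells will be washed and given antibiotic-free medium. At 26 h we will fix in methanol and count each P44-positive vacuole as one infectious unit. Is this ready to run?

**Comments**

The draft starts a process and then looks only once, a day later. Over such a gap, continuing activity can erase much of the initial result. Silenced yeast DNA is an example: it strongly resists a newly induced polymerase but leaks with long exposure, so late measurements underrate its protection.

Here the initial result is one vacuole per infectious unit, and bacterial exit could erase it, giving a falsely low titer.

In RF/6A cells, exit begins at about 18 h. Primary vacuoles are lost and secondary ones appear, leaving 26 h counts about fourfold low. Adding 105 µM chloramphenicol at 16 h preserves a single round until 24–26 h. I suspect the same problem in your line, but its timing needs establishing first.

1. Transfer hourly supernatants from a pilot infection onto fresh cells to identify when release begins.
2. In the titration, add chloramphenicol to 105 µM about two hours before that time, and retain it until fixation.
3. Confirm that vacuoles are countable and full, without clusters of tiny secondary ones, and that counts halve with each dilution.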